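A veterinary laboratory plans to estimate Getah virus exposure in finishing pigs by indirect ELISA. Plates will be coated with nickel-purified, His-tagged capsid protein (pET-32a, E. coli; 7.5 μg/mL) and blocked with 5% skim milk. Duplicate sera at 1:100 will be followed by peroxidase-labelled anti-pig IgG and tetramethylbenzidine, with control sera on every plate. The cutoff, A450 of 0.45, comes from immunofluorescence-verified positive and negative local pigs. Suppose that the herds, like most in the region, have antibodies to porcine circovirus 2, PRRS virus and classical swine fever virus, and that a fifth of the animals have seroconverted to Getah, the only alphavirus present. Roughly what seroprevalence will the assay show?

Cross-reaction with antibodies to the other herd viruses deserves consideration first. Circovirus, PRRS virus and classical swine fever virus belong to different families from Getah virus, and their proteins have no close antigenic relationship to its capsid. The credible cross-reactors would be other alphaviruses, which are absent. Raising the apparent prevalence from 20% to 28% would require a tenth of unexposed pigs to cross the cutoff, which is implausible by this route.

Pig antibodies could also bind residual E. coli proteins or the thioredoxin fusion partner from pET-32a. However, the cutoff was set using verified local negatives, which should share this background and the same viral exposures. Ordinary background binding is therefore already allowed for, and maternal antibody will largely have waned by finishing age.

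Apparent prevalence equals 0.2 times sensitivity plus 0.8 times the false-positive rate. As rough illustrations, 95% sensitivity and 95% specificity give 23%, while 90% sensitivity and 98% specificity give about 20%.

The assay should show roughly 20% seroprevalence, perhaps a few points higher, with no material inflation from the three other viruses.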